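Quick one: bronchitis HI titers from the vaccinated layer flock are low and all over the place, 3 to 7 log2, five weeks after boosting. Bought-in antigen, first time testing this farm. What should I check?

First check that the antigen's serotype matches the farm's vaccines. IBV HI is largely serotype specific, so M41 antigen can give low, scattered titers in birds given mainly 793B or QX. Get the full program, including whether the booster was live or inactivated, since live vaccines alone often give modest, uneven titers.

If the strains match, I'd check these in order:

- The antigen may have lost activity or be too concentrated. IBV needs enzyme treatment to hemagglutinate, and preparations can be unstable. Back-titrate to the specified 4 or 8 HA units, since excess antigen lowers titers, and check that homologous reference serum reads within one dilution of its stated value. If it doesn't, try a new vial and fresh chicken red cells.
- Vaccination may have been uneven. Ask about missed injections, vaccine storage, spray coverage and chlorinated water, and sort the titers by house.
- Endpoints may be hard to read. Run the test at 4°C and repeat a few high and low sera, which should agree within one dilution.

The quickest way to separate these is an IBV ELISA on the same sera, ideally about 20 per house. High, uniform results point to the HI antigen or technique, while low, patchy ones point to vaccine take.

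If there are respiratory signs or poor shells, add PCR on tracheal and cloacal swabs and rebleed in two to three weeks.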